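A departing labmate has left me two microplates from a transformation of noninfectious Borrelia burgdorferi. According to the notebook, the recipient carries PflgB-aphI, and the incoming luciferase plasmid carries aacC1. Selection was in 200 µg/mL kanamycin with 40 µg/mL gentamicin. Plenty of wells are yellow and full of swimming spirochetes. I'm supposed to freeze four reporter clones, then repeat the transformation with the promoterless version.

Yellow wells arise from anything that grows, and here that could include the recipient. Its kanamycin cassette can shift the inhibitory gentamicin concentration from about 20 to 80 µg/mL, so surviving 40 doesn't establish plasmid uptake. Before freezing or transforming anything, I'll titrate gentamicin against this recipient and choose at least 80 µg/mL, enough to stop it while comfortably sparing a known aacC1 strain. I'll passage candidates at that dose beside the recipient, keeping kanamycin at 200, and check survivors by PCR. The next transformation gets that dose and a no-DNA control.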